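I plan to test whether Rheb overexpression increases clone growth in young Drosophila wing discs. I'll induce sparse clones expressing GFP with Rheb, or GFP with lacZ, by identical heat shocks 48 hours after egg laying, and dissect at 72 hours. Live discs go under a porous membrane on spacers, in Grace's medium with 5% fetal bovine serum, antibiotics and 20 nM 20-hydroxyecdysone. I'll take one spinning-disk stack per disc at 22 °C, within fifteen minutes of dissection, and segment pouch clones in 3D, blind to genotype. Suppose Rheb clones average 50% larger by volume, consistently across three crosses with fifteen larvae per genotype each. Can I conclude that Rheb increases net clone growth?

I want clone volume to report how much tissue a marked founder produced in 24 hours, so I need to consider what else could separate Rheb from lacZ. The heat shocks and clone ages match, and lacZ supplies a second transgene to compete with GFP for the driver. Rheb is only expressed after recombination, so it shouldn't change the starting size of the founders. Neighbouring clones could merge, but sparse induction makes that uncommon in either group.

The heat shock will also induce clones elsewhere in the larva, where Rheb could affect nutrition or developmental timing. With few cells expressing it, and only for a day, I find a systemic effect large enough to add half again to clone volume implausible. Culture could also affect the genotypes differently, but fifteen minutes at 22 °C is negligible against a doubling time of roughly ten hours. The spacers limit compression, and measuring in 3D keeps a change in cell shape from passing as growth.

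Rheb promotes translation, so its clones might be brighter and segment larger, which blinding wouldn't prevent. For a columnar clone about 6 µm across, a 50% volume increase at constant height needs a 22% increase in width, or nearly 0.7 µm on each side. With lateral blur of a few tenths of a micron, even doubling the brightness should move a reasonable threshold boundary by only 0.1 to 0.2 µm. That could shift my estimate somewhat, but it falls well short of the effect, and a cell making more protein also has more volume to dilute it.

Clones within a larva aren't independent, but agreement across three crosses of fifteen larvae per genotype means a few odd animals aren't driving the result. Larger cells, more cells or better cell survival would all count as net growth, so I needn't distinguish them.

I see little risk that the difference is an artefact. I'll go ahead as planned and, given that result, conclude that Rheb increases net clone growth in the pouch over this interval.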